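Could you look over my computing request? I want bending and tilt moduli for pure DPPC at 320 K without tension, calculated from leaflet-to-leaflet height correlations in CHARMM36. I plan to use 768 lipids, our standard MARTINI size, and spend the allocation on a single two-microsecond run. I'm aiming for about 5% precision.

Hold off on that long run. The wavevector where DPPC leaflets decouple, qd, drops from around 1.1 nm⁻¹ in MARTINI to 0.8 in CHARMM36, and you can only fit below 0.9qd. Your box side L is about 15.6 nm, so q = (2π/L)√(i² + j²), for integers i and j, starts at 0.40, 0.57, 0.81 and 0.90 nm⁻¹. You go from four usable magnitudes to two, and microseconds won't buy them back.

Check this with a short CHARMM36 run. Form C(q) = Re⟨h₊(q)h₋(q)*⟩ from the leaflet surfaces and try fitting the two moduli and qd to L²q⁴C/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴]. You want no fewer than four magnitudes in range, with answers that stay put when you split the trajectory or shift the cutoff.

Assuming it fails, my opening bet would be 1,800 lipids. Expect around 5–10% uncertainty from several hundred nanoseconds, and I'd hope to edge toward 5% with more. Rewrite the request around the pilot and that larger box, and extend it once you see the errors coming down.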